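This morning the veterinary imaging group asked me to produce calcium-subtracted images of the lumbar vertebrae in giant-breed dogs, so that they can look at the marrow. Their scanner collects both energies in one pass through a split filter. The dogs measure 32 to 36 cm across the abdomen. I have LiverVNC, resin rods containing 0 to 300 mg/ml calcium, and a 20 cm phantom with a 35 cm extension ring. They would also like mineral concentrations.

My first concern is what the program does to the ratio I give it. By default, it assumes a head-sized iodine value and shifts it to suit the body. Calcium needs a smaller shift.

I cannot guess the direction from size alone. Sequential 80/140 kV ratios can go up in larger objects, so overcorrection leaves calcium visible and understates it by about a fifth. Split-filter ratios can go down, and calcium's starts close to one. Since calculated/true concentration ≈ (R_true − 1)/(R_effective − 1), an effective ratio that approaches or crosses one could turn the vertebrae solid black or solid white.

I will work in this order.

1. I will scan the rods with the ring fitted, using the dogs' protocol.
2. I will regress low-energy HU on high-energy HU and enter the slope. Repeating this without the ring will show which way our scanner's ratio moves.
3. I will turn off the iodine beam-hardening correction. This is the essential step, because my slope already includes size. The small phantom's slope is no substitute, since it could leave errors of a couple of hundred HU even with the correction off.
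4. I will use fat and resin as basis materials for the rods, and bases that match marrow for the dogs.
5. I will calibrate enhancement HU against known concentration under these settings, separately for each size.
6. I will compare each subtracted rod with the calcium-free rod, since resin itself sits well above zero. An upward drift with concentration means I should lower the ratio, and a downward drift means I should raise it.

More dose or stronger iterative reconstruction would only smooth the same biased values. Support for all this is limited to phantoms on one scanner and software version, so our rods must pass the last check before I process any dogs.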